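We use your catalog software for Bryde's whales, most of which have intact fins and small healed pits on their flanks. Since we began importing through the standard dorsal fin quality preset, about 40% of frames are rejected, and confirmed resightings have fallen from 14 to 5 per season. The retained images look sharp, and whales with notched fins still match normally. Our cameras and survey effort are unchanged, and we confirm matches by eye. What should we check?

Check the rejected frames first, especially oblique ones. Fin grading favors broadside views of the whole fin, but healed pits can show better at an angle, probably through shading. The preset is likely discarding those views, which would explain why notched whales still match. It may also be cropping away the flank or downsizing images until pits disappear, so compare retained images with their originals.

For a quick test, run the originals behind an earlier season's 14 resightings through a test catalog with the preset on and off, and see which are rejected or lose their pits.

If that confirms it, reimport the affected seasons at full resolution without the preset. Keep frames with readable detail at any angle or distance, graded on focus and contrast. Score angle and fin visibility separately, for fin matching. Recheck IDs created since the switch for duplicates. If the frames pass and the pits survive intact, rematch a recent season from the originals before considering a real change in whale movements.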